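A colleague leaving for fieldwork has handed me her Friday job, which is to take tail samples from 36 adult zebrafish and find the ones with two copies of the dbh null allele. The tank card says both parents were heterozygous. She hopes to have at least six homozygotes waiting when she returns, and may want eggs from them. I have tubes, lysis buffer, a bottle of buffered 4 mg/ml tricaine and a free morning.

If I rushed this, I could hand her a correct genotype list on which many of the homozygotes were already dead. My habitual 0.16 mg/ml tricaine often kills these adults, while at 0.08 mg/ml they survive. I can't recognize them beforehand, so the weaker bath applies to everyone from the start. That means 3 ml of stock in 147 ml of system water.

I'll work fish by fish, cutting once each has rolled over and stopped responding to a soft pinch while still breathing evenly. Slow ones get more time at the same strength. Any that stay alert go back uncut until I've spoken to our veterinarian. Recovery is in fresh water under my eye, with a gill flush for faltering breathing, then checks late Friday and on Saturday morning.

There should be about nine homozygotes, with a standard deviation of 2.6. The dose has only one lab's experience behind it, so I'll type any dead fish and compare recovery by genotype. I must also warn her to keep spares, because homozygotes sometimes die around spawning.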